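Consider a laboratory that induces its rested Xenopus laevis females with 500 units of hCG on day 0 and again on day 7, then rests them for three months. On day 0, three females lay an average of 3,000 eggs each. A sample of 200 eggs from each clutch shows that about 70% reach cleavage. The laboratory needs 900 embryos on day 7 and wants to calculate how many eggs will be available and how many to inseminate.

Embryos equal eggs inseminated multiplied by the proportion cleaving. The ovary holds oocytes at every stage, and one ovulation leaves it able to supply another similar clutch, so expect about 9,000 eggs again. Fertilisability may fall, however, so replace the first proportion, p, with 0.65 × p. Solving for E embryos gives E / (0.65 × p) eggs. Here that is about 2,000, whereas assuming unchanged quality would suggest 1,300. The factor is less securely established than the constant yield, so refine it using your own ratio of mean day-7 to mean day-0 cleavage over several cycles.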